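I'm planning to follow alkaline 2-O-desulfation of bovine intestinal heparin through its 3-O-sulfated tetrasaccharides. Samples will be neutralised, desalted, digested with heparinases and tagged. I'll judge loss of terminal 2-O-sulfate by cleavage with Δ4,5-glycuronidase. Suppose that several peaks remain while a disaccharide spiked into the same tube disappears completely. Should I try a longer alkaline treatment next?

The usual suspect would be enzyme killed by carryover, but disappearance of the internal disaccharide would exclude that.

I'm more interested in your judging one reaction by the success of a second. The second has needs of its own, and when those go unmet, the first appears to have failed. Parasitologists meet this when a compound depletes Theileria but the host cells carry on growing, so that a screen based on growth calls it inactive.

For you, the free 2-OH is the achievement and cleavage is the consequence that may never come. You would overestimate the remaining sulfate and might expose the heparin to more alkali for nothing.

Glycuronidase often spares 3-O-sulfated tetrasaccharides that have no terminal 2-O-sulfate, even while a standard digests fully. Low 6-O-sulfation in your source probably contributes. Before changing the chemistry, ask Δ4,5 2-O-sulfatase whether any sulfate is there.

Give 100 µL of tagged digest, diluted fivefold in 5 mM sodium phosphate at pH 7.0, 20 milliunits for 24 hours at room temperature. Include untreated digest and a known 2-O-sulfated tetrasaccharide. A peak that moves and loses 79.96 Da was sulfated, whereas an unchanged one probably was not. Cross-check untagged material against both kinds of reference, since 2-O-sulfate lowers the maximum near 232 nm by about 2 nm. Consider more alkali only if both tests find sulfate remaining.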